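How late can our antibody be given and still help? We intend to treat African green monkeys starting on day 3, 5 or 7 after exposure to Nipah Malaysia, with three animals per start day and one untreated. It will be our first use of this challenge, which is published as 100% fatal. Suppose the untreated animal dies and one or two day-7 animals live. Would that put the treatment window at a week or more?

It wouldn't. Some African green monkeys survive that challenge with no treatment, and a published 100% can rest on one comparable animal. If half survive unaided, one or two survivors out of three is just what you'd expect from antibody given too late to matter, and your lone control would still die half the time.

Include a concurrent untreated group, and size it and the treatment arms with a power calculation that assumes some controls live. Extend the window only to start days that show better survival than that group.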